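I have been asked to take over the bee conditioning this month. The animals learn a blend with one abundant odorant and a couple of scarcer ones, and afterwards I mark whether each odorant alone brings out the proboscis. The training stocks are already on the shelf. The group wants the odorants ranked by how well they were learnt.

Reusing those stocks is tempting, but a strong puff can get a yes from a faint memory, leaving me with a false tie. I need a stimulus weak enough for memory strength to matter. I will therefore also test every odorant at one shared concentration, the lowest in training divided by ten. If that lowest is 1:100, I add 1:1000 and see which odorant still rivals the blend. Separate bees must be able to learn and discriminate them there. The factor of ten has little evidence behind it, so I will pilot it first.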